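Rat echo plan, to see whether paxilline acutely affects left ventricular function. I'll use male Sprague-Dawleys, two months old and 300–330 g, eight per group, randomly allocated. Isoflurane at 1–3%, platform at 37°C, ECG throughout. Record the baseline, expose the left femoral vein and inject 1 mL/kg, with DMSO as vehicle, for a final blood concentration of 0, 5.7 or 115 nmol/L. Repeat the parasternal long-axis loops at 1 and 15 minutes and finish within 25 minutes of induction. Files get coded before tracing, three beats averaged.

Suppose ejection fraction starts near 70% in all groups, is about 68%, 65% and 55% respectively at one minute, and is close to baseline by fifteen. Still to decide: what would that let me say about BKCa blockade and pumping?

The vehicle deserves consideration first, since about 0.3 mL of intravenous DMSO can briefly disturb rate, vascular tone and contraction. However, every group receives the same volume, and the vehicle group falls by only about two points, against five and fifteen with paxilline. To explain the high-dose result, DMSO would have to act roughly seven times more strongly in that group. With matched injection speed and anaesthetic depth, that is implausible.

Selectivity is the next question. Paxilline blocks BKCa at nanomolar concentrations, whereas inhibition of the sarcoplasmic reticulum calcium pump generally requires micromolar levels. The bolus will briefly exceed its nominal blood concentration, but mixing, protein binding and tissue uptake should leave free drug well below that range at one minute. BKCa is therefore the likeliest target, and recovery by fifteen minutes fits redistribution of a lipophilic compound.

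The remaining limit is that ejection fraction depends on loading and heart rate as well as contractility. BKCa is abundant in vascular smooth muscle, so blockade could raise afterload, and a substantial pressure rise could contribute appreciably to a fall of this size. That would still be an effect on ejection, but it leaves the site of action open. The ECG and the end-diastolic and end-systolic volumes will help describe the change.

Provided the between-group differences hold up against the scatter, the result would show that paxilline causes an acute, dose-related, reversible reduction in left ventricular ejection fraction in anaesthetised male rats, consistent with BKCa blockade. The vehicle-corrected fall is about thirteen points at 115 nmol/L, while the three-point fall at 5.7 nmol/L is small enough to remain tentative with eight animals. The plan supports that statement as it stands. A further claim of directly reduced myocardial contractility would need pressure-volume measurements or an isolated heart under controlled rate and load.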